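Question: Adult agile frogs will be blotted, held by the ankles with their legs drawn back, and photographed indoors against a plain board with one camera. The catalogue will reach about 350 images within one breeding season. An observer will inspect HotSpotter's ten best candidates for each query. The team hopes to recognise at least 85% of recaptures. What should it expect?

Model answer: Textured surfaces photographed in air carry shadows and highlights that software may mistake for pattern. On dry frogs these can push the true match out of first place, which is the reason for holding frogs underwater when only the leading candidate is used.

A demoted match is lost, though, only if it falls below the last candidate inspected. This observer examines ten, and restraint already keeps the leg markings visible. Provided that direct light is blocked and the flash is off, dry photographs put roughly nine in ten true matches, or more, on that shortlist. The team can expect to meet its target and should proceed as planned.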